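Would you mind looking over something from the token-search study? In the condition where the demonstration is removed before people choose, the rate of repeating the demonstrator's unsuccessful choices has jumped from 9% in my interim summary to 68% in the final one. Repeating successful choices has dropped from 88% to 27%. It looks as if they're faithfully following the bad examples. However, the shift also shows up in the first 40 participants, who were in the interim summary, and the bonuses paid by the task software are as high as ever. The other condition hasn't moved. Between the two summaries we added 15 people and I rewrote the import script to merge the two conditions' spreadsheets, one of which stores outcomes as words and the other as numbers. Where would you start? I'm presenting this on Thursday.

I'd start with the outcome recoding in the new import script. Success and failure have almost certainly been swapped in that condition: the same 40 people can't have changed their behaviour, and the bonuses, calculated independently of your script, are still high.

Run those 40 through the old and new scripts, then cross-tabulate raw against imported outcomes for each spreadsheet. Look for 1/2 being treated as 0/1, or words converted to numbers alphabetically, so that "hit" comes before "miss".

A complete swap would give about 88% for unsuccessful and 9% for successful choices, so your 68% and 27% suggest that roughly three quarters of the data are flipped. That's close to 40 out of 55, so check the 15 newcomers separately in case their coding differs. If the codes are right, check for duplicated or misaligned rows, and join on participant and trial IDs.

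Map each format explicitly and make the script stop on unexpected values. You'll know it's fixed when the original 40 return to 9% and 88% and recalculated bonuses match those paid.

For Thursday, leave out the bad-example interpretation. If the merge is still misbehaving, analyse the two spreadsheets separately, or present the interim results, labelled as such, after checking a few participants by hand.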